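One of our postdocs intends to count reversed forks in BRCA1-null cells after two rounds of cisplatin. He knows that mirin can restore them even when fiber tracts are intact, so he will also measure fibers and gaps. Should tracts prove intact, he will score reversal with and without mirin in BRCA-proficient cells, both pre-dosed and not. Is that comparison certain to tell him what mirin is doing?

No, although it is the right thing to try first. In pre-dosed BRCA1-null cells, mirin increases reversal and reduces visible gaps, which could reflect either diversion from repriming or suppression of very short resection. If proficient cells show low reversal that mirin raises, diversion gains support, since their forks are already protected. However, pre-dosing induces little or no PRIMPOL, the repriming enzyme, in those cells, so high reversal that doesn't budge would exclude neither explanation. He should run the comparison and, without a rise, describe reversal simply as mirin-sensitive.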